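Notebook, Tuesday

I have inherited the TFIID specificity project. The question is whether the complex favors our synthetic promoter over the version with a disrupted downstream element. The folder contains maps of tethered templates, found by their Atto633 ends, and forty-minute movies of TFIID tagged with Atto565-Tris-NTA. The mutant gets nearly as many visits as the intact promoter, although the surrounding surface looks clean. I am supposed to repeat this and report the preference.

That dye pairing catches my eye: Atto633 reportedly attracts Atto565-Tris-NTA. False visits would sit right on both templates, so clean surroundings prove little. I could bleach, but the remnants would still be attached.

I'll redesign the labeled primer with a unique NdeI site about six bases from its 5′ end. Then I'll map gently, digest, wash, exclude lingering spots, and only afterward add TFIID, scoring drift-corrected positions. The evidence is just qualitative, so I'll check whether cutting matters by running labeled protein and free label over cut and uncut mutant.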